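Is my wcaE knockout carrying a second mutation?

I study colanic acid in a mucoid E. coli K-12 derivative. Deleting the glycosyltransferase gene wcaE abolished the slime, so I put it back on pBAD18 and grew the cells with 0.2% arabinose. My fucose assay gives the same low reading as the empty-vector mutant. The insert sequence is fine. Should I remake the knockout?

Calling this a failed complementation could cost you a good knockout. Excess glycosyltransferase can sometimes suppress polysaccharide as severely as a deletion, while pBAD18 leakage alone may restore it.

Grow mutant and parent, each with vector or wcaE, at zero and 0.2% arabinose without glucose. Compare fucose per cell density at matched growth phases, starting with the uninduced cultures. Repeatable rescue there counts as complementation. If induced wcaE reduces the parent's yield or growth relative to vector, your original negative is uninformative. Keep both conditions, since some genes do need induction.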